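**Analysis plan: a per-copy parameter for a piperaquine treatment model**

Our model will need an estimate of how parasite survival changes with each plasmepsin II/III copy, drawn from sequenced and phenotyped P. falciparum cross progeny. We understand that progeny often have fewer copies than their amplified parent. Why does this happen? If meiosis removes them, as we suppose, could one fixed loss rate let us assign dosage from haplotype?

Progeny sharing the amplified haplotype carry between one copy and several. Whether the losses come before, during or after meiosis is unknown, and counts also vary within cloned cultures. We will therefore assume no meiotic loss rate, which could not recover an individual clone's dosage anyway. Every phenotyped clone will receive its own estimate, equal to repeat read depth divided by single-copy flanking depth. Survival will be regressed on that estimate within each pfcrt genotype, and the treatment model will take those genotype-specific slopes with their confidence intervals.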